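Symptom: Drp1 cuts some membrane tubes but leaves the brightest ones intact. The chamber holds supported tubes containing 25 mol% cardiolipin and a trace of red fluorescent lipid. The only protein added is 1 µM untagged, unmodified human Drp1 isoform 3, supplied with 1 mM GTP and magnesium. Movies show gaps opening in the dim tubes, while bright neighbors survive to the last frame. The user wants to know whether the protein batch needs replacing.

Check tube size before discarding the batch. Wider tubes carry more lipid per unit length, so they look brighter, and they are harder to sever.

The protein would need extra scrutiny if it carried a dye or GFP. Either can impair Drp1, and unlabeled molecules mixed in can conceal the damage by doing the cutting. Here all the Drp1 is unmodified and the signal comes from lipid, so the gaps can be read directly as its activity.

Convert background-subtracted lipid intensity to radius with your usual calibration, using frames taken before protein addition. Group the tubes by radius, and divide the number cut by the total in each group. Without adaptors, expect fission to decline above a 200 nm radius and fail above 250 nm. Your cardiolipin content already exceeds the roughly 20 mol% required.

If only wide tubes survive, keep the batch and prepare thinner ones. Findings vary among laboratories, so confirm the cutoff on your own templates with a trusted preparation.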